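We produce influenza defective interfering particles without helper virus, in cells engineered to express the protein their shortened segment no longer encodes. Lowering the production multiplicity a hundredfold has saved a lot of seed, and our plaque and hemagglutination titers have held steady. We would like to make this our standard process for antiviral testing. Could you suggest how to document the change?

Your cells make the shortened segment unnecessary, so steady titers cannot vouch for it. With very little inoculum, particles lacking it probably multiply without rescue by co-infection, and suppression can weaken more than tenfold.

Compare old and new batches by replicated RT-qPCR, dividing deletion-junction copies by the mean of two essential segments. Then measure interference in non-complementing cells at a challenge multiplicity of 0.01, reading plaques on non-complementing cells too. Evidence for this effect is limited, so let your own comparison decide, and adopt the change only if suppression holds.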